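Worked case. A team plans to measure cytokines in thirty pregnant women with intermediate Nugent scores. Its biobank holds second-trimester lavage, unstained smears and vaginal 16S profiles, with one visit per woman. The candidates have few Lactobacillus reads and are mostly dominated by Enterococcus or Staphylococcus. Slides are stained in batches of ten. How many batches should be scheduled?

The schedule rests on a yield, and that yield has to be forecast by carrying a scoring system beyond the organisms it was made for. Such forecasts may miss consistently in one direction, which only paired measurements can reveal. Here the rules give four points for absent lactobacilli and nothing for cocci, suggesting that nearly every candidate qualifies and three or four batches will do. The team risks running out of both time and candidates.

Among nonpregnant US women, Enterococcus- and Staphylococcus-dominated communities most often score 0–3, a category below the calculation. The cause is unknown, and the evidence comes from rare subtypes, so in pregnancy this is a suspicion that supplies no exact yield.

Begin with a pilot of two batches covering both subtypes. Score them blind, and record the fraction reaching 4–6 separately for each subtype. Use those fractions to estimate the remaining work, updating as slides are read. If one in four qualified, for example, thirty women would require about 120 slides, or twelve batches in all.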